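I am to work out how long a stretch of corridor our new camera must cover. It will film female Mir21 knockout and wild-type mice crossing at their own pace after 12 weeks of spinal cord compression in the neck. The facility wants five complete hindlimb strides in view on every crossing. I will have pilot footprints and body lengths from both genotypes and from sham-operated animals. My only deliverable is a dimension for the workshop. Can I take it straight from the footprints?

Footprints record how an animal walks when left to itself, which can differ from what it is able to do. In these very mice, females with 12 weeks of neck compression, Mir21 knockouts take shorter strides than wild types, yet swim faster and last longer on a rotating rod. If I were ranking their motor capacity, I would need a performance test beside the prints.

But the workshop only needs to know how much floor a freely walking mouse covers. A short stride occupies the same distance whatever makes it short, and swimming speed would not change where the feet land. The footprints measure exactly what I need.

I will measure from one hind paw contact to the next contact of that same paw, using uninterrupted crossings. The longest strides set the requirement, so I will look across all groups, including the shams. Five times the longest ordinary stride, plus one stride for an incomplete entry and a nose-to-tail length, gives the field of view. I will send that figure to the workshop.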